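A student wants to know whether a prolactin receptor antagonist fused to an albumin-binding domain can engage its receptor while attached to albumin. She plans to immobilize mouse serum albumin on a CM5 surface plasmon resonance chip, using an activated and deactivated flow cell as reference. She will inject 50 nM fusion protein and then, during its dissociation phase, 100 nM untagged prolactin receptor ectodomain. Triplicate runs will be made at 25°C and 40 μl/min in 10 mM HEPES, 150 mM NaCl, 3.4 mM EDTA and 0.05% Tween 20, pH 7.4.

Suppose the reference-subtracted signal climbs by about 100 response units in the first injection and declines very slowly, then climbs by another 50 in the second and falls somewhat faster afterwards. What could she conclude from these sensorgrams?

I would start with what the surface does to the albumin. Amine coupling will obscure the binding site on some molecules, but that only lowers capacity. A rise of 100 response units followed by a very slow decline indicates that enough albumin remains intact to hold the fusion throughout the second injection.

Could the receptor be sticking to albumin itself? The reference cell has no albumin, so it would not subtract that. However, albumin is a fairly unsticky, negatively charged protein at pH 7.4, and the salt and Tween suppress weak adsorption. Getting 50 units from only 100 nM ectodomain would require an appreciable affinity that I have no reason to expect. The receptor also has no tag to bind through, and a bulk refractive index shift would be largely subtracted and vanish as the injection ended. Injecting receptor over albumin alone would be an easy confirmation, and I would expect a nearly flat trace.

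I also wonder about the EDTA, since zinc influences some interactions with this receptor. The strong zinc dependence belongs to human growth hormone, though, and prolactin binds without it. In any case, that effect would remove a signal, and here there is one.

The sizes fit as well. Taking the fusion as roughly 29 kDa and the ectodomain as roughly 25 kDa, 100 units of fusion could bind about 85 units of receptor at one to one. Fifty units is about 60% occupancy, which is reasonable and too much to attribute to a trace subpopulation. The faster decline afterwards is what I would expect from receptor leaving a more stably anchored fusion.

I think she can conclude that the fusion binds the prolactin receptor while attached to mouse albumin, forming a three-protein complex. Whether albumin changes the affinity, and whether the complex blocks signalling, would need separate measurements.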